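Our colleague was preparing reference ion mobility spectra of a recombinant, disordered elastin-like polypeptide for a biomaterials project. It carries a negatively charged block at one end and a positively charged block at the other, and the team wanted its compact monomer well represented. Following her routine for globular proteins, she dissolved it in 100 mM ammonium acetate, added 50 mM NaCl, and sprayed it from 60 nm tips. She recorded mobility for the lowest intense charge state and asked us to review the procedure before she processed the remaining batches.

The solution should be changed before she continues. Salt can make globular proteins look more compact, but here it screens the attraction between the two blocks. The chain is likely to open before spraying and give more highly charged, extended ions. Sodium adducts will not make up for that. Her single charge state could also look unchanged while much of the population leaves it. We recommended the following procedure.

1. Mark the charges along the sequence to confirm that the blocks can attract. Chains governed by like-charge repulsion or specific metal binding may respond in the opposite way.

2. Calculate ionic strength as I = ½Σcᵢzᵢ² from every ion's concentration and charge. Her mixture comes to 150 mM, two thirds of it from ammonium acetate. Remove the NaCl and drop to about 20 mM ammonium acetate. This is the change that matters most.

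3. Test any other buffer separately. Tris and phosphate can have effects that ionic strength alone does not predict.

4. Run the old and new solutions in replicate with matching tips and gentle source settings, recording mobility for every charge state. Normalise each collision cross section (CCS) distribution to unit area, multiply it by that state's fraction of the spectral intensity, and sum. Compare the mean CCS and the compact fraction.

5. For the reference ion, take an intense, low-charge state whose measured mobility is compact.

6. Confirm that any shift begins in solution. CCS should vary little with sodium adduct count within a charge state, and a folded protein of similar mass should not expand. If material allows, look for slower NMR diffusion in salt. Coarse-grained simulations across ionic strengths can also check the direction.

These checks matter because the supporting evidence is narrow and may not extend to her polymer. Her report should describe relative population shifts, as sprayed ions are kinetically trapped.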